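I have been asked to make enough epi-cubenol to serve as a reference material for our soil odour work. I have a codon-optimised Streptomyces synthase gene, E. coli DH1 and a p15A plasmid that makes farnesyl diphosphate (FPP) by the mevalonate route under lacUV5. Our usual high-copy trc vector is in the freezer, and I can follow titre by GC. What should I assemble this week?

My first concern is making enough synthase. Even with optimised codons, trc may leave FPP unconsumed, which inhibits mevalonate kinase and could cost me two-thirds of my product. I will put the gene alone under T7 on a ColE1-type plasmid and leave the upstream pathway at its moderate level. That means getting DH1(DE3), since plain DH1 lacks T7 RNA polymerase. Support comes from only a few enzymes, and the benefit can be small, so I will check titre against a trc version with the same host and upstream plasmid.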